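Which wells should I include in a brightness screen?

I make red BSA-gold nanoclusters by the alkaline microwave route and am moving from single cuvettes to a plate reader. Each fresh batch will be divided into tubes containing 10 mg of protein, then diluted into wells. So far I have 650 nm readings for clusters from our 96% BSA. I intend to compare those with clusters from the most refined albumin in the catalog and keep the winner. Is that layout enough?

That layout may change two things together, because premium albumin is often defatted as well as purer. Higher purity gives the largest improvement, while losing bound fatty acids takes a little of it back. You could therefore pick a winner and still miss the brightest preparation.

Include two ≥98% grades, one defatted and one not. The latter is the better bet straight from the jar.

Immediately after synthesis, give four tubes of the defatted preparation 0, 2.6, 5.1 and 15.4 µL of palmitic acid at 15 mg/mL in ethanol. Bring every addition to 15.4 µL with ethanol. For 10 mg of BSA, these doses are 0, 1, 2 and 6 equivalents, and the top one should improve quantum yield by around 25%.

Read dilute replicates of the same age in UV-compatible plates, exciting at 280 nm. Rank them by integrated red emission divided by absorbance at 280 nm, subtracting blanks from both. The effect has not been established across suppliers, so trust a steady rise along your dose series more than a narrow gap between bottles.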